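How can a weak organ get its job done on time? The worm C. elegans squeezes embryos out of a muscular pouch. With a contraction gene knocked down, emptying can look normal in roaming worms, yet often fail in immobilized ones. Possibly the body's movements lend a push. Seeing a job finished doesn't tell us what finished it.

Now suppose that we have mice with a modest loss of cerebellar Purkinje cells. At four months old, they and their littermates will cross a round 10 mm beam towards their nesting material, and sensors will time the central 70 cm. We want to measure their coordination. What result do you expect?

Again we are logging only that something got through, so outside help could cover for a weakness. Skilled stepping matches the pouch's squeeze, and gripping with belly and thighs matches the body's push. We might get equal times and pronounce the mutants healthy.

Slightly uncoordinated mice, you see, can sometimes crawl as fast as their littermates walk. Other labs find crawling lines slower, so check yours by comparing crawled and walked times on one beam. Film at 12, 10, 8 and 6 mm, since the gap may open only at middling diameters or only at the smallest. Call every trial a walk, a crawl or a failure first. Then compare walking success, times and slips, beam by beam.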